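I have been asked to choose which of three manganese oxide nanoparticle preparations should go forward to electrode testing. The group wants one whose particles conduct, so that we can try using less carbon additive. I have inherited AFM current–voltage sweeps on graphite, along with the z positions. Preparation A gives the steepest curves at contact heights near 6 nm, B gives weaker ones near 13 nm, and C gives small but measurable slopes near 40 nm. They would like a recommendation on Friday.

My instinct is to pick A, but the ranking follows height exactly. Leakage into the graphite can pass for particle conduction out to roughly 20 nm, so A might win merely by being thinnest. Other labs disagree on that reach, and sometimes it is only a few nanometres. I need our own number before choosing.

I will mount gold and vaterite particles on graphite across the full height range, vacuum-dry them overnight with our preparations, and measure everything dry with matching tips and settings. Around 100 bare graphite sweeps will mark the upper limit. Then I will plot the zero-bias dI/dV against contact z minus graphite z. A preparation earns credit only at heights where vaterite is lost in noise and gold still conducts strongly.

If A and B lie lower, they remain undecided, and I will ask for thick, unbroken layers, because loose powder could fail through poor contacts alone. Such layers would offer supporting evidence only. C may prove the only defensible candidate by Friday, although this test cannot rank absolute conductivities.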